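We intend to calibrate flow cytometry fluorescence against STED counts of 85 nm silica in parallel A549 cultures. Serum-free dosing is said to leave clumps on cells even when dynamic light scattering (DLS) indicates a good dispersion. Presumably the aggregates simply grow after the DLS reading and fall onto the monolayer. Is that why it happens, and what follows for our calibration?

The calibration factor is k = (F − F₀)/N, where F is mean cell fluorescence, F₀ is that of unexposed cells, and N is the mean number of objects counted per cell. Merged particles still contribute to F, but N requires separable spots.

Without serum, this silica does cover A549 cells in micrometre-sized clumps despite good DLS results. They saturate the STED detector and leave no dips for segmentation, while weaker excitation loses single particles. Thus N fails, and k fails with it.

Slow aggregation and settling remain a possibility, but should not be assumed. The favoured interpretation is that particles lacking adsorbed protein are less stable and stick more readily to cells, though that too is an inference. The remedy holds under either account: DMEM with 10% fetal bovine serum gives countable spots at modest doses.

Since a spot can contain several particles, k is fluorescence per object, specific to the exposure medium. Compare cells exposed with and without serum at equal low-power confocal settings, repeating this whenever the system changes. After confirming discrete, unsaturated spots, build the calibration with serum in both the cytometry and microscopy cultures.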